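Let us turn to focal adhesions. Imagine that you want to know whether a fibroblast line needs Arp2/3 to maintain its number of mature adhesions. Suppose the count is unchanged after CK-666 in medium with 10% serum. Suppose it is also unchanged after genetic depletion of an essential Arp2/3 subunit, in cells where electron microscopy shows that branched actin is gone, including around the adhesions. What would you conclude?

You would conclude that these cells can maintain their adhesion count without branched actin, and you would be right.

Think about when that inference goes wrong. Mammalian cells in 2–10% serum can hold on to abundant branched networks despite CK-666. Had the drug been your only evidence, those networks might have been doing the job all along. You would then want treatment in 0.1% serum after overnight starvation, an equally starved vehicle control, and a direct inspection of the actin.

But look at what else I gave you. The depletion removed branched actin, the microscope confirmed its absence at the adhesions, and the count still held. That argument stands however well or badly CK-666 worked. Repeating the drug treatment in starved cells would only be another route to a condition you have already reached.

So compare each treatment with its own control, as you normally would. Lead with the verified depletion, mention the inhibitor result as consistent with it, and state that adhesion number does not require Arp2/3 in these cultures.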